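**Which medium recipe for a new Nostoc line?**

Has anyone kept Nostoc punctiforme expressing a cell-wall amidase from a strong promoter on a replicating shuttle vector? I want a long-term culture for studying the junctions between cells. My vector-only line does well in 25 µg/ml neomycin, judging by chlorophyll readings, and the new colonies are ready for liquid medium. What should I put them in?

**Best answer:** Begin near 1.7 µg/ml, and test twofold steps from 25 down to about 0.8. Excess amidase can damage walls, and harder selection probably increases plasmid dosage, so your line may endure only a tenth of the usual concentration. That is extrapolated from Fremyella, hence the series. Judge it after several transfers, because early chlorophyll gains can exaggerate tolerance roughly fourfold. Blue or pink liquid above pelleted cells means lysis, so go lower. Include untransformed Nostoc to see whether selection still works, and confirm both plasmid and overexpression at your final dose.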